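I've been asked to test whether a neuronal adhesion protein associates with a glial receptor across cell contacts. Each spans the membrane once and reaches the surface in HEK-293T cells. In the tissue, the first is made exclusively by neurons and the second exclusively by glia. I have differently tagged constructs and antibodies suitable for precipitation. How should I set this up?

The easy design gives each population one protein, and simplifying an assembly like that can weaken binding by removing a component that normally supports it. β8 integrin, for instance, detectably captures a neighbour's neuropilin 1 only when its own cell is given neuropilin too.

For that kind of dependence to mislead me, though, the real bait cell would have to carry the partner. These neurons never make the receptor, and the glia never make the adhesion protein. One protein per side is the natural arrangement.

So I'll transfect two populations separately, mix them after about 24 hours and co-culture for 48. Then I'll precipitate the adhesion protein and blot for the receptor, with the usual no-bait and combined-lysate controls. There is no need for a doubly transfected population.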